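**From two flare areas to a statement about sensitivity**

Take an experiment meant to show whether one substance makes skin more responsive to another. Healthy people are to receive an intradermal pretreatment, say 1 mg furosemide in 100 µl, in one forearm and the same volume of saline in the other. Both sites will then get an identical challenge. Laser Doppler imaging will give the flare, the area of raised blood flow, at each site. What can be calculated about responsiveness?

A quick subtraction of the two areas would credit the challenge with any flare made by the pretreatment. To see why, build up each measurement.

1. Call the flare from saline alone S. In healthy human forearms, 100 µl produces a few square centimetres.
2. Call the flare from drug alone S + D. In that skin, 1 mg furosemide makes D about as large as S, without itch or swelling.
3. Let the challenge add C at the saline site, giving S + C.
4. Write the challenged drug site as S + D + C + I, where I is any departure from simple addition.
5. Subtract the challenged sites. The result is D + I, which can be large even when I is zero.

You therefore need D, and since laboratories get differing results for it, you need your own value. Give a few volunteers 100 µl of drug and 100 µl of 0.9% saline in opposite forearms, with no challenge, and record itch and swelling separately. Scan 25 cm² beforehand and every minute for ten minutes. At each site, measure the contiguous area around the injection that exceeds the baseline pixel mean plus two standard deviations. Drug minus saline within each person estimates D. Add volunteers if it is too noisy to interpret.

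If D is close to zero and there is no itch or swelling, keep the ordinary saline control. Otherwise, the first thing to try is running both solutions with and without the challenge, adding a pH-matched vehicle site to examine the formulation. Then:

I = (drug with challenge − saline with challenge) − (drug alone − saline alone).

Overlapping flares need not add, so an I near zero leaves sensitisation possible. Treat the data as suggesting sensitisation only when I is clearly positive.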